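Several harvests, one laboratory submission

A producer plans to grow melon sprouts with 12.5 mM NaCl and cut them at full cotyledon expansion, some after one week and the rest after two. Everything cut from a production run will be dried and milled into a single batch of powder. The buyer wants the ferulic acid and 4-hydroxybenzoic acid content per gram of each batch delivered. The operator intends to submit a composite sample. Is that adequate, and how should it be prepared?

A composite sample is the right choice.

Early and late melon sprouts do differ severalfold in phenolic acids, even when cut at the same visible stage. That matters when the aim is to learn how salt changes sprout chemistry, because a changed proportion of late sprouts can look like a chemical response. Such experiments call for keeping the harvests apart.

In this case, both harvests end up in one powder, and the content of that powder is all the buyer wants. Whatever each harvest contributes belongs in the answer. A representative sample of the blend measures it directly, while separate assays would only have to be recombined by weight to reach the same figure.

Prepare the submission in the ordinary way.

1. Dry each harvest promptly by the normal production process. Keep the first sealed, cool and dark until the second is ready.

2. Combine all the dried material from the run. Do not make a special laboratory blend from equal scoops of each harvest, since their actual yields may be unequal.

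3. Mill to a uniform powder, mix thoroughly, and record the batch weight.

4. Take small portions from several positions and depths, or at regular intervals during packing. Mix these to form the composite.

5. Divide the composite into a laboratory sample and a retained sample. Seal both against moisture and light, and label them with the batch number.

6. Request both acids individually, with duplicate extractions and a moisture determination. If the duplicates disagree beyond the laboratory's normal tolerance, have the sample remixed and the extractions repeated.

7. Report each acid per gram of powder as delivered, adding a dry-mass figure if the buyer requires it.

Repeat this for each production run, and put the composite result on that batch's certificate.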